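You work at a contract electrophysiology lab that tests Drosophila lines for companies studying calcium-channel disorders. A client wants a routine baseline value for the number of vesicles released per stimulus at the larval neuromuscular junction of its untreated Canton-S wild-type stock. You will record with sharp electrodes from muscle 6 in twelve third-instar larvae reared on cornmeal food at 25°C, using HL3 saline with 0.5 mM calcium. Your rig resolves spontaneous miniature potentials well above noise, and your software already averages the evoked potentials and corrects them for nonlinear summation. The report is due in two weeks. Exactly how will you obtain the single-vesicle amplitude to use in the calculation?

Dividing the evoked potential by the mean miniature potential works when spontaneous events represent single vesicles, when those vesicles resemble the ones released by stimulation, and when we can detect nearly all of them. Wild-type larval muscle 6 in HL3 is about as close to the home ground of that method as we can get, but we should still check each condition.

Losing small events in the noise would inflate our mean and lower the vesicle count, but our rig resolves miniatures well. Overlapping events could also inflate it, though at a few per second they are uncommon and recognizable. We have no mutation, drug or unusual diet that would suggest an abnormal population of spontaneous events, or separate their size from that of evoked quanta. The client's interest in calcium channels changes nothing about this untreated stock.

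Muscle 6 receives two motor inputs whose quantal sizes differ somewhat, so our value will be an average across both. That is what the conventional baseline means, and it matches a compound response recruiting both axons. At 0.5 mM calcium the evoked potential can be large enough to sum nonlinearly, but the software handles that, and the miniatures are too small to need correction. Input resistance varies between fibers and scales both signals, which is why we pair them within each recording. Failure counting would require much lower release, and variance analysis would add assumptions without solving any problem we have.

We will record about two minutes of spontaneous miniatures from each muscle, aiming for at least 100 events, and use their mean peak amplitude as the single-vesicle value. We will divide that same muscle's corrected mean evoked potential by it, then average across the twelve larvae. We can be confident in this standard approach.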